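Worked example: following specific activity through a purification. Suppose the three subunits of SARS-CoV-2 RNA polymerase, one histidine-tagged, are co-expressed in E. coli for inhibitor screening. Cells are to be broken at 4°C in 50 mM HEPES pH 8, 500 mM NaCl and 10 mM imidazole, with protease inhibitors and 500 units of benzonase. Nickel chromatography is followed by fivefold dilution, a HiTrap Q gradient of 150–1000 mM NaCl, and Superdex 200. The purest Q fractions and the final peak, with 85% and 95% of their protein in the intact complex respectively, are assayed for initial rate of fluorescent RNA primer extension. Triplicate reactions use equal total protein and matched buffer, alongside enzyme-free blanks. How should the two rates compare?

At equal total protein, initial rate should follow the fraction present as intact polymerase, provided each complex is equally active in both samples. The question is whether anything else differs.

Salt is one candidate, since Q fractions carry gradient NaCl, which inhibits primer extension. Matching the reaction buffer removes that difference, while the blanks account for substrate background.

Nuclease carryover would not cancel, because enzyme-free blanks lack it and gel filtration could remove it preferentially. Benzonase or a host RNase could therefore depress the Q rate. However, 500 units of benzonase is only roughly half a microgram of untagged protein. Enough would have to survive nickel washing, gradient separation and assay dilution to destroy appreciable RNA during the initial-rate window, which is unlikely.

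Activity per complex could also change if gel filtration stripped away nsp7 or nsp8. The stated percentages already refer to intact complex, though, and dissociation on assay dilution should be similar at such similar concentrations.

The final peak should therefore be about 95/85, or 1.12 times, as active as the Q fractions. This gain of roughly 12% is appropriate for a polishing step, and is small enough that triplicates may show nearly indistinguishable rates.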